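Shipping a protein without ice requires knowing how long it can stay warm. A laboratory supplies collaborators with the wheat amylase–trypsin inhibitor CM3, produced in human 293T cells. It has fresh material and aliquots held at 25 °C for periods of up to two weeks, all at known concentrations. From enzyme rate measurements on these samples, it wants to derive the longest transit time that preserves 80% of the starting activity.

A hasty amylase or trypsin assay could declare every warm aliquot ruined, when this recombinant protein may never have inhibited either enzyme. The rate equation shows why the target matters most.

Let C be the total CM3 concentration and f the fraction still active. For simple reversible inhibition, with inhibitor in excess over enzyme, v = v₀ / (1 + fC/K), where v₀ is the uninhibited rate and K depends on the enzyme and conditions. If CM3 does not inhibit that enzyme, K is effectively infinite and v = v₀ whatever f is. The data then contain no information about storage.

With a responsive enzyme, the rate halves at IC50 = K/f. Taking f = 1 for fresh protein gives f = IC50(fresh) / IC50(held). For 293T-derived CM3, the best-supported choice is α-glucosidase, although the evidence is sparse and needs confirming locally.

1. Put all samples in the same buffer, removing or matching Tris, imidazole, glycerol and sugars.
2. Prepare yeast α-glucosidase at about 0.1 U/mL in 100 mM phosphate, pH 6.8, adjusting it for linear rates.
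3. Incubate 50 µL with 50 µL of each CM3 dilution for 10–15 minutes at 37 °C.
4. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, checking that the final concentration is near or below Km. Record absorbance at 405 nm for 20 minutes.
5. Subtract no-enzyme slopes and compute I = 1 − v/v₀.
6. Run fresh protein first. Require dose-dependent inhibition, with acarbose inhibiting and a mock purification inactive. If CM3 fails, try another α-glucosidase source.
7. Fit each IC50 and calculate f. If inhibition stays below 50%, use f ≈ I(held) / I(fresh) at one dose in the nearly proportional range.
8. Plot ln f against time. If it is straight with slope −k, the transit limit is −ln(0.8)/k, or about 0.22/k. Otherwise, use the last sampled time before f falls below 0.8.

This limit applies to α-glucosidase inhibition at 25 °C and should not be extended beyond the period sampled.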